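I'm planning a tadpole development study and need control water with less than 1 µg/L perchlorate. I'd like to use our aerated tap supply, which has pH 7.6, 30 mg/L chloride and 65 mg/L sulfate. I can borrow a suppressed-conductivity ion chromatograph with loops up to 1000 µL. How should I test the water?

You'll be loading plenty of background along with very little analyte, and background can dampen a signal that clean standards give in full. A vaccine preservative does this in some antibody assays, so references must contain it too. For you, chloride and sulfate make a peak whose tail distorts perchlorate, and you might accept unsuitable control water.

Large injections can read 30–50% below the truth near your cutoff against reagent-water standards, especially with the biggest loop or still less perchlorate. A steady 0.7 µg/L could be over. Findings are mixed elsewhere, so spike similar perchlorate-free water at 1 and 5 µg/L and try 500, 700 and 1000 µL. Pick a sensitive enough volume recovering 85–115%, and settle any close result with standards made in that matching water.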